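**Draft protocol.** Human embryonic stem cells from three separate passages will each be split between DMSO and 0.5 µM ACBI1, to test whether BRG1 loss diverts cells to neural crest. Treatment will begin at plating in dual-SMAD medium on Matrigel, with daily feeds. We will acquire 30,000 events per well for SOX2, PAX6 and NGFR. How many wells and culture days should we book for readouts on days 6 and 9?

**Comments.** Variation between passages is the obvious concern, but each has its own vehicle control. The booking depends more on the fact that depletion and differentiation share a starting time.

A perturbation needs time to become effective, and cells choosing a fate may not wait for it. Here, lingering BRG1 or its lingering effect on chromatin probably covers the first hours of induction. Expect a much reduced SOX2/PAX6 double-negative population and no NGFR increase on day 9. Extra replicates would only make that false negative more convincing.

Even this fast degrader needs to start before the cue, so book ten days of treatment:

1. On day −1, add ACBI1 or DMSO in pluripotency medium. Confirm BRG1 loss and retained OCT4 and NANOG on day 0.
2. Make continuous treatment from day −1 versus vehicle the primary comparison.
3. Retain the day 0 start to test onset.
4. Test duration with two pretreated arms, washed out on days 0 and 3. Only the latter should match continuous dosing.
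5. Book 30 flow wells, covering five arms, three passages and two harvests, plus spares for the day 0 checks and for confirming BRG1 recovery a day after washout.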